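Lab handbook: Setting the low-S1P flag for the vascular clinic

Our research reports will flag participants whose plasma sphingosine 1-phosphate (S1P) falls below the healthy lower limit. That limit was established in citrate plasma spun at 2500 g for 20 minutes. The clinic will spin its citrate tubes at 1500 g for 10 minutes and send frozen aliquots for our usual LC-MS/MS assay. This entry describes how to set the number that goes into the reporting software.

1. **Count residual platelets in fresh plasma prepared at the clinic.** This matters most, because platelets store S1P and platelet-rich plasma reads much higher. Ten minutes at 1000–2000 g can remove that contribution, but removal differs between labs for unknown reasons. Count plasma from the reference protocol too.

2. **If many platelets remain, change the preparation.** Re-spin the separated plasma at 15,000 g for 10 minutes before freezing, then recount. Use this final procedure in all later steps.

3. **Once counts confirm removal, expect the clinic to read somewhat lower.** Raising the limit to allow for a gentler spin seems natural, but would then flag too many healthy people. Spinning citrate blood at 2000 g or more for 20 minutes can raise S1P slightly, possibly through release from compressed erythrocytes. A multiplier of 0.9 is only a provisional guess.

4. **Measure the factor.** Evidence for the rise is limited and results from other labs are mixed, so check it here. Split each healthy volunteer's fresh blood between the protocols, spin immediately, and assay the pairs together.

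5. **Convert the limit.** For each of the n donors, calculate d = ln(clinic/reference). The factor is exp(mean(d)), with a 95% confidence interval of exp(mean(d) ± t × SD(d)/√n), where t has n − 1 degrees of freedom. Multiply the old limit by the factor, provided the ratio looks similar at low and high concentrations.

6. **Match the citrate correction.** The nominal 10% dilution could hide or mimic the spin effect if only one set of values is corrected.

7. **Compare S1P with its carrier, apolipoprotein M, if possible.** Expect a Spearman correlation near 0.6 in healthy donors. High S1P with weak correlation suggests platelets or clotting, although sepsis and kidney disease also weaken the correlation. Hard spins barely change it, so this check cannot replace step 4.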